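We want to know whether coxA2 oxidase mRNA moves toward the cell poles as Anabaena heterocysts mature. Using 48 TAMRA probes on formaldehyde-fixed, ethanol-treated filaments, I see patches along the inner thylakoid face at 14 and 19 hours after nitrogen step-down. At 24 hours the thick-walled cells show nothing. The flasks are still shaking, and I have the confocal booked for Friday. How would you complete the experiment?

The tempting choice is to declare mature cells impenetrable and use the 19-hour images as your endpoint. Those images cannot show what happens after maturation, and labeling can return. Keep the flasks and harvest near 48 hours, adding intermediate times if possible. The fresh envelope probably blocks entry only until it ages and loosens.

Give the fixed filaments an hour in 70% ethanol at room temperature, 3–5 hours at 4°C, then a final hour at room temperature. Excite at 561 nm, recording TAMRA at 565–580 nm and pigments at 660–700 nm.

Do not dismiss late labeled cells as a fresh round of proheterocysts. Select mature cells by their thick envelopes in brightfield and weak pigment fluorescence, compare them with unprobed mature cells, and only then score polar enrichment. State what fraction label, since they may be an unrepresentative older group.

The envelope explanation is inferred, and recovery times may vary. Check entry at 24 and 48 hours with a ribosomal RNA probe, and assay coxA2 by RT-qPCR before interpreting the blank.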